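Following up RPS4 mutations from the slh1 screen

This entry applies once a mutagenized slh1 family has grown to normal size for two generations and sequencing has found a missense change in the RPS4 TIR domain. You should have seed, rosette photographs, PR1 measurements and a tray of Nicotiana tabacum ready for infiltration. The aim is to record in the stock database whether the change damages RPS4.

1. Clone the change into both tagged full-length RPS4 and RPS4(1–250)-GFP. Never skip the fragment, because the overexpressed pair can mask TIR defects.
2. Infiltrate the fragment alone and score at about three days. Put wild-type fragment and GFP on the same leaf, because leaves vary.
3. Test full-length RPS4 with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Keep these mixtures apart, since wild-type RRS1 suppresses autoactivity.
4. Blot both formats before collapse, so that low protein is not mistaken for defective signaling.
5. Record "impaired" when accumulation is normal and death is reproducibly reduced in either format, even the fragment alone. Reserve "candidate passenger" for activity in both, since one pass cannot exclude a defect.
6. Include a neutral variant when available, because the fragment's false alarm rate is unknown.
7. Cross discordant lines and candidate passengers to rrs1 and rrs1 rps4 knockouts, since leaf assays cannot prove causation. Stunted, defense-expressing progeny from the first and healthy progeny from the second confirm that the RPS4 change is responsible.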